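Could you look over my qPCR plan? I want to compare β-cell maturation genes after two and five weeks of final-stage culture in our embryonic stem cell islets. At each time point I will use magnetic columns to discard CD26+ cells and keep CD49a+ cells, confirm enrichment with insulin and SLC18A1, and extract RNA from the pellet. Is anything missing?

Add an insulin and somatostatin stain at both ages. Your panel leaves δ cells unnamed, yet their transcripts would count as β-cell RNA. They do survive this sort in one embryonic line and protocol, where they can be about a sixth of the pellet. Other labs' experience is mixed, so get your own figure. Image cells from before and after sorting, with a nuclear dye and a no-primary control, and count those with only somatostatin among several hundred. Wherever they could sway the comparison, report their percentage and call that RNA β-enriched.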